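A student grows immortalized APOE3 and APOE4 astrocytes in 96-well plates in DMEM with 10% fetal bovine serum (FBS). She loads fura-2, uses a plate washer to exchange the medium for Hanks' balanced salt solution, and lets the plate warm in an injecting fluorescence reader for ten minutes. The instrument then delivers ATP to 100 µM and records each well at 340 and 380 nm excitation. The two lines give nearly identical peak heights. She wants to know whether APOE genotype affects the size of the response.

Question 1. Do the matching peaks show that genotype makes no difference?

Answer. They do not, because the plate washer removed the serum. In complete medium, expect immortalized APOE4 astrocytes to peak roughly two and a half times as high as APOE3 cells. Without serum, calcium entry and release from the endoplasmic reticulum increase in APOE3 cells, while APOE4 cells hardly change. The gap closes in two to five minutes, so shortening the warm-up is no protection. This change occurs in the cells and affects a plate reader just as it would a microscope.

Question 2. How should she run the next plate?

Answer. She should prepare phenol-red-free DMEM with HEPES at pH 7.4 and 10% FBS from a single lot. After loading, she should wash two or three times with it and leave the cells in it for 20-30 minutes to de-esterify the dye. She should then read a baseline at 37°C and inject ATP, also prepared in that medium, to 100 µM.

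Each line needs two further groups of wells. One goes into serum-free saline five minutes before reading. The other undergoes the same withdrawal followed by five minutes back in complete medium. Exchanges should be staggered to match reading times, and each ATP solution should match its bath. Cell-free wells of each solution provide blanks.

Question 3. How should she analyze and check the result?

Answer. She should subtract the matching blank at each wavelength and compute R = F340/F380. Her measures are resting R, peak rise above rest, and the fraction of that rise left after 20 seconds. With plates from at least three passages, she should test the genotype-by-medium interaction, looking for a reversible increase confined to APOE3. The evidence for this behavior is limited to one pair of lines, so she should confirm it in hers and repeat with another serum lot. If peaks still match in serum, she should exclude dye saturation before accepting a negative result.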